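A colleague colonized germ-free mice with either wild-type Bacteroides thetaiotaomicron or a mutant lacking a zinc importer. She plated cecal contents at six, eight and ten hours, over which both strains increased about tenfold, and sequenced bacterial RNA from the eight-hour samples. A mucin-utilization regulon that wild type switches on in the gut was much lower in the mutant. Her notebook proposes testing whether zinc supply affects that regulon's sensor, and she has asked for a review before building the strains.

A hasty review would wrongly dismiss this result as a general shutdown. That concern arises when an uptake mutant may have gone quiescent in the host and cannot induce anything, which normal ribosomal transcripts do not exclude. It calls for inducing an unrelated reporter in the host, early and at the sequencing time. Here, however, the mutant was multiplying as fast as wild type throughout the sampling window, so that test is unnecessary. She should proceed with her sensor experiments, including the usual complemented strain to confirm that the importer deletion causes the difference.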